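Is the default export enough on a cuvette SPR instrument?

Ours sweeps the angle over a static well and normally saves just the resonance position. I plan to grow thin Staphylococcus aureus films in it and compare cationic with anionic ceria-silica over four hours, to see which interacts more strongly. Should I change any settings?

Save the full curves. Under flow, thin S. aureus films given roughly 190 nm coated ceria-silica show a falling angle for about eight hours regardless of charge, while minimum reflectivity rises only with cationic particles. Your export could therefore hide the difference.

Fit each unrescaled dip's minimum reflectivity, subtract its value at dosing, then subtract the change in a particle-free well. Since your wells are static, check the pattern by continuing the first run for 24–48 hours, looking for a late cationic angle rise. Don't reject either coating on its four-hour angle.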